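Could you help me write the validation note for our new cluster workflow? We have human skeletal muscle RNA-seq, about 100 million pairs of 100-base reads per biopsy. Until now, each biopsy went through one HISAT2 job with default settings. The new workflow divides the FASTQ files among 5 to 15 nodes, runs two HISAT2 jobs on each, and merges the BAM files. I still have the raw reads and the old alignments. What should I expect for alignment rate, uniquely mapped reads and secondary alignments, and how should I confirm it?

Most people would first compare overall alignment rates and approve the workflow if they agreed. That check falls short, because the rate will probably rise by less than a tenth of a percentage point while many reads change category. Expect roughly a tenth fewer secondary alignments and one or two percent more unique reads.

HISAT2 reuses splice sites found in earlier reads, and each job learns only from its own share. Less evidence might seem to mean more ambiguity, but learned junctions appear mainly to offer extra placements. A job that lacks a junction misses an alternative and calls a multimapped read unique.

1. Count independent processes. With two per node, you have 10 to 30. The shifts grow much more slowly than this count, so do not triple them for the larger layout.
2. Take one representative biopsy and align it unsplit, in 10 chunks and in 30 chunks, using the same version, index and options.
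3. Count unique reads and secondary alignments, and calculate each change as 100 × (merged − unsplit) / unsplit.
4. Match unique reads between runs by name and mate, and count those with a different chromosome or position. Expect somewhat under one percent to move.
5. Compare mismatch rates, which may rise slightly.
6. Investigate any shift that is reversed or far larger than these expectations.
7. For production, choose a few multithreaded processes, such as one per socket, and divide every biopsy the same way.

Your note should say that the extra unique reads come almost entirely out of the multimapped pool and do not demonstrate better accuracy. These sizes rest on limited evidence and the mechanism is inferred, so report your own measurements. Using `--no-temp-splicesite` with a shared junction list in both split and unsplit runs should remove the cause, but that remedy is unverified and needs the same comparison.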